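Enough feeble contacts with a solid can rival one specific interaction. That seems to connect today's reading.

In receptor assays, the growth factor FGF1 can stick to the agarose beads meant only to hold the receptor. Why it does so is unknown, but the extra signal makes defective receptors look competent.

Likewise, beads bearing mutant DNA, intended as a negative control, collect many proteins from an extract, including some of the factor being sought, which may then be dismissed as background. Neither support is a bystander.

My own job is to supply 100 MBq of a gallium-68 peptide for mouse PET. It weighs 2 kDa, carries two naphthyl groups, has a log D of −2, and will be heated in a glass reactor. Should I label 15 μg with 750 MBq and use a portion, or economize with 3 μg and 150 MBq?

Shrinking the recipe leaves much the same surface facing a fifth of the material, so the captured fraction could rise. My reactor stands in for the beads, except that I want the liquid, so binding would leave me short.

With technetium, glass can retain over 80% of a 5 μg peptide preparation that has greasy residues, despite a negative log D. For gallium that is only a suspicion, but I'll choose the full batch, silanize the reactor, and compare withdrawn and residual activity against untreated glass, correcting for decay. Both recipes give 100 GBq/μmol, so the larger costs nothing in molar activity. I'll leave the unlabeled peptide in until biodistribution shows whether, as with the technetium tracer, some carrier improves tumor uptake.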